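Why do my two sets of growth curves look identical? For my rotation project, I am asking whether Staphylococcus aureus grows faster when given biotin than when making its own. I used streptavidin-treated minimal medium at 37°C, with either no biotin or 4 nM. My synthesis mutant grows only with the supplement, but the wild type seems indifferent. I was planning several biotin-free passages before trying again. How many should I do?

**Best answer:** Skip the passages for now and repeat the comparison at 30°C. Your mutant shows that the medium is adequately depleted. Making biotin need not limit growth at the optimum, so the benefit can vanish at 37°C, whereas at 30°C a supply may raise the growth rate by roughly half. Allow about 40 hours, fit ln(blank-corrected OD) against time in exponential phase, and compare doubling times as ln2/slope. The evidence is narrow and labs disagree, so confirm the effect with independent cultures of your strain and report the temperature.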